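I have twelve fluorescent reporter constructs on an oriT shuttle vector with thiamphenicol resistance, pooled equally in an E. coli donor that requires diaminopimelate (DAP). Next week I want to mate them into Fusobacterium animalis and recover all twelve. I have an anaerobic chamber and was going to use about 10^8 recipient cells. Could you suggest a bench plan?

Grow far more recipients and pretreat them with ethanol. Untreated cells yield only 10^-8 to 10^-7 transconjugants each, so your plan would give one to ten colonies. A 95% chance of recovering all k constructs takes k × ln(20k) independent transconjugants. For twelve, that is 66, or 0.7 to 7 billion untreated recipients.

Grow the donor for 9 hours and the recipient anaerobically for 6, then wash both in antibiotic-free medium. Hold the recipient alone in 12% (vol/vol) ethanol for 15 minutes and wash it again. This can roughly quadruple efficiency, whereas a 42°C heat shock is unlikely to help.

Mix, pellet and spot the cells on Columbia agar with hemin, menadione and 300 µM DAP. Mate anaerobically at 37°C for 18 to 20 hours, then select anaerobically on DAP-free agar with 5 µg/mL thiamphenicol.

The evidence for ethanol covers just one strain, so include untreated portions of several cultures and compare survival and total colonies. Finally, genotype colonies until you have found all twelve reporters.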